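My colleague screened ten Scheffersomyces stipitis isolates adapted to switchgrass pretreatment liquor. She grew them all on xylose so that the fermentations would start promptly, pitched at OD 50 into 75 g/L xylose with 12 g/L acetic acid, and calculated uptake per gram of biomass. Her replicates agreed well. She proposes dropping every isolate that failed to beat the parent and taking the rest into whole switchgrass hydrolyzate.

She should keep them all for now. Her prompt starts bypassed the change from glucose to xylose, which whole hydrolyzate demands and adaptation may have improved. An apparent loser could lead once that step is included, although evidence for such reversals is sparse. To find out, she should repeat the screen with parallel glucose and xylose precultures of every strain, parent included, harvested before sugar depletion. She should time uptake from pitching, leaving the lag in, and build two rankings. Where they conflict, the glucose-grown ranking should guide her selection.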